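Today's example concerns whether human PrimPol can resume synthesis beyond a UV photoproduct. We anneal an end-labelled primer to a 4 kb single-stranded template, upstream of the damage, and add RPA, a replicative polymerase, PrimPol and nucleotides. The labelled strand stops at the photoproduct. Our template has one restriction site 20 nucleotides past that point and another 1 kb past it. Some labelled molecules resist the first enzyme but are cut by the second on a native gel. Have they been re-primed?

The usual reading is that resistance nearby means a gap and cleavage farther away means renewed synthesis. Its flaw appears when a fork copies both strands of a duplex. Lagging-strand daughters can then resist a cut about 20 nucleotides past the lesion, and they are also double-stranded downstream. In that setting, you would spread sites out to roughly 85 nucleotides and identify the survivors by their nascent strands.

But look at what went into our tube. The template was a single strand, so there is no fork and no lagging-strand daughter. Every labelled primer sits on the damaged strand, and we can go ahead with the two sites we have.

Digest with each enzyme separately and with both together. Use fully extended, undamaged template to show that both enzymes cut to completion, and omit PrimPol to check that distant cleavage depends on it. With those controls satisfied, score the molecules as re-primed. Remember that very short gaps will escape detection. Moving the near site outward would only discard more genuine products.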